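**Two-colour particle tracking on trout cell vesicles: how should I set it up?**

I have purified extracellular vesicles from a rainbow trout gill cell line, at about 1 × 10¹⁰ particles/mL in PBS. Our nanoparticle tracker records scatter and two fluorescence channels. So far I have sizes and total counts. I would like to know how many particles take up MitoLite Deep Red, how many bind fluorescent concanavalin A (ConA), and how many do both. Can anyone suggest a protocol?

**Best answer**

These counts arise when the tracker follows particles bright enough to detect, so a poorly labelled vesicle is simply scored as negative. That matters because adding your two dyes together can nearly erase MitoLite detection, despite their different targets, and the double positives vanish with it. **Give MitoLite a head start, and compare each channel with its single stain.**

1. Titrate each dye alone, avoiding saturation and any particles in dye-only blanks.
2. Add 1 µL of MitoLite working solution to 10 µL of your vesicles. Leave them in the dark at room temperature. An hour is a reasonable guess, as the best interval is unknown.
3. Without washing, add 1 µL of ConA working solution and continue to about two hours in total.
4. Dilute to 1 mL with PBS and record scatter and both colours.

Before your real samples, split one preparation into unstained, MitoLite-only, ConA-only, simultaneous and sequential tubes. Match volumes, concentrations and each dye's exposure time as closely as you can. For each channel, calculate:

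- Positive fraction = fluorescent concentration / scatter concentration.
- Retention = dual-stained positive fraction / single-stained positive fraction.

With sequential staining, expect to keep about two thirds or more of the MitoLite positives and three quarters or more of the ConA positives. If the loss exceeds replicate variation, lengthen the first incubation or use less ConA. Compare scatter sizes and counts with the unstained tube to catch aggregation.

Report double positives as a share of each channel separately, since the totals can differ severalfold. Also treat an aliquot with 0.5% NP-40 for 30 minutes before dilution, which should remove colocalization. Much ConA signal may survive, so ConA alone does not identify a vesicle. As a glycan binder, it cannot prove endoplasmic reticulum origin either.

The evidence is narrow, the mechanism is unproven and the reverse order has no reported test, so let your own trout controls decide.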